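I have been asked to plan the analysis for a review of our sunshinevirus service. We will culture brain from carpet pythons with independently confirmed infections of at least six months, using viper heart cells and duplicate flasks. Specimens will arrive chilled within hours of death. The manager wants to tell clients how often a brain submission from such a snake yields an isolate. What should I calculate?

Decay in transit would be the obvious worry, but delivery is quick and cold.

What catches my eye is the search for live virus in a site of longstanding injury, where lesions may be all that is left to find. These brains are likely to be negative, perhaps because their damage is partly immune-mediated. To confirm infection I would choose a filtered swab, the highest by qPCR from a series, plus pooled liver and kidney.

Yet those negatives mislead only if I take them to describe the snake. The manager is asking about the yield of brain submissions themselves, so every failure is a valid observation, and even zero would answer the question.

I'll keep the design, count each snake once, score it positive if either flask gives a confirmed isolate, and report the proportion with an exact binomial 95% interval.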